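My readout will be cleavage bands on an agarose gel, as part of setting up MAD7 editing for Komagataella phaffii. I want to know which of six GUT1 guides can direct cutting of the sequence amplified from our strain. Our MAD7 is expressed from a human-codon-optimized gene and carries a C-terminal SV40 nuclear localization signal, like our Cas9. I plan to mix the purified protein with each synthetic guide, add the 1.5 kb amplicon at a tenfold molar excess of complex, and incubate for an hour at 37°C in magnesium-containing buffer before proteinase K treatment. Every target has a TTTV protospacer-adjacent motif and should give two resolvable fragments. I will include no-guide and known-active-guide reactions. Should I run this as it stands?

I am asking whether each guide can direct cutting of this amplicon, so I only need the reaction to report that fairly.

Could the construct be a problem? Human codon optimization might affect expression in K. phaffii, and the SV40 signal might affect nuclear import. Here I am adding purified protein to naked DNA, so neither process is involved. A short C-terminal tag is unlikely to stop catalysis, and the known-active guide will show whether this preparation works.

Next I consider the reaction itself. MAD7 is a Cas12a-type nuclease that uses a single guide RNA and recognizes T-rich motifs, so TTTV is suitable. Magnesium and 37°C support cleavage. The yeast grows cooler, but that matters only when I move into cells. The enzyme effectively cuts once per complex, and a tenfold excess allows for that even if much of the protein is inactive. An hour at that excess may make moderate and excellent guides look alike, which is acceptable because I am not ranking them.

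Could collateral activity destroy the bands? Activated Cas12a enzymes attack single-stranded DNA readily but duplex DNA much more slowly. I might see some trimming or faint smearing, but I expect the two main fragments to remain readable, and the positive control should reveal gross degradation. The no-guide reaction covers contaminating nucleases. Protein remaining bound to the products could shift the bands, but proteinase K deals with that.

Could the target mislead me? The amplicon comes from our strain, so any sequence difference affecting a guide is part of the test. Every predicted pair of fragments is resolvable, and staggered ends of a few bases will not noticeably alter their migration. A guide that folds badly and fails to cut would be a real negative under these conditions.

None of these concerns undermines the readout. I will run it as it stands and score guides that give the two predicted fragments as able to direct cutting of the GUT1 amplicon.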